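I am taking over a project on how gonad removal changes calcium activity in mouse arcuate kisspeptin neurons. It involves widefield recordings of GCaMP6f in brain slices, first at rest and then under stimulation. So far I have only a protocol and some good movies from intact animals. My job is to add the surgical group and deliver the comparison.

I should test illumination on both groups, using my strongest stimulus, before committing to the protocol. After gonadectomy, these neurons may start out several times as bright, so the inherited settings could cut off their peaks. Neither constitutive expression, similar Western blots nor quiet baselines would rule that out. The evidence is narrow, which is another reason to look for myself.

I will check raw peak intensities and turn the light down wherever they approach the camera's maximum. Should that bury intact events, I will match baselines using group-specific illumination, preserve exposure and gain, and note each power.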